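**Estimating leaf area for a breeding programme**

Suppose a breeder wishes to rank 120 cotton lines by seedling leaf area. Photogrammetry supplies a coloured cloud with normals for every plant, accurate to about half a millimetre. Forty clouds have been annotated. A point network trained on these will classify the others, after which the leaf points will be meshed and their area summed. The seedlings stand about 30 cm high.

Only forty plants are annotated, yet each point carries colour and orientation as well as location. So small a set invites overfitting, and any stem mistaken for leaf inflates the area and may reorder the lines. The extra features permit an unusually harsh remedy.

Conventional jitter imitates measurement error and may barely affect learning. Displacements of roughly 1-3 cm, which dissolve these seedlings' outlines, can lift stem F1 by something like 15 points. The likely reason is that the network must turn to colour and normals.

After normalising height to one and estimating normals, perturb every training coordinate with a new, unclipped Gaussian draw at each loading. Alter nothing else. Search standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, going further while validation stem F1 improves. Average several runs and settle within the range where it stops improving. Predict and mesh on clean clouds, restoring true scale for area.

The benefit is not widely established and may shrink alongside early stopping or other augmentation. Before ranking lines, check both segmentation and leaf area on plants excluded from tuning.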